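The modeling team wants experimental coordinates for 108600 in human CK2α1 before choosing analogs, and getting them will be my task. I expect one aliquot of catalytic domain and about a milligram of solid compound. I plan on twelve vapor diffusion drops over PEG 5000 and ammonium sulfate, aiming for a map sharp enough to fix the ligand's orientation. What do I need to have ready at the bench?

Above all, I need the inhibitor dissolved at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. I'll mix that solvent first and add it to the dry solid.

Habit would have me put the whole milligram into DMSO, and it would dissolve and look fine. The trouble comes in the drop, where a DMSO stock of 108600 gives a mass of precipitate and no CK2α1 crystals under these conditions. From the mixed solvent, the same compound gives crystals that diffract to high resolution. With only one aliquot of protein, I want that choice right from the outset.

The rest of the day should run like this.

1. I'll adjust the catalytic domain to 10 mg/ml. Twelve drops take 12 µl, plus a little spare.
2. I'll fill the wells with 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.
3. On each cover slide, I'll combine 1 µl of protein with 1 µl from the well.
4. I'll add 0.2 µl of inhibitor, watching that the viscous liquid actually leaves the tip. The concentration comes to 10 mM × 0.2/2.2, or about 0.9 mM.
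5. I'll seal each slide over its well and store the tray at 20 °C.

The crystals to look for are thin plates, so they will need gentle looping. After data collection, I'll calculate a map with the ligand omitted and check its density in the ATP site before sending out coordinates.

The modelers may ask whether this means the compound is poorly soluble in water. It might be separating as DMSO is diluted, but DMSO acting on the protein is also possible, and protection by micelles is only a guess. None of that alters the setup. Cremophor EL, ethanol and PEG 400 go on my bench list today.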